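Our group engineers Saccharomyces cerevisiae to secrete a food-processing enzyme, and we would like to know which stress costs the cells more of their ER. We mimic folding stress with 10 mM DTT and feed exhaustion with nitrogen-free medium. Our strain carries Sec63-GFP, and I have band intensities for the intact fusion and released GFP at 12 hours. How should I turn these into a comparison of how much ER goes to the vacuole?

Most people would divide released GFP by the sum of both bands, but that is likely to undercount your DTT sample. DTT at 8 mM can already block vacuolar protease activity in budding yeast. At your dose, reporter could be sitting intact inside the vacuole, and the blot might put the stresses in the wrong order. No established factor corrects for this.

Measure where the reporter is, since GFP fluoresces whether or not it has been cut off.

1. Add a red vacuole lumen marker to your strain, and verify that it still labels vacuoles under both stresses.
2. Divide a culture among untreated, 10 mM DTT and nitrogen-free flasks. Begin with 12 hours, and repeat with independent cultures.
3. Image both channels with fixed settings. Outline the cells, and use the red channel to outline their vacuoles.
4. Remove background and compute F = summed vacuolar GFP / summed whole-cell GFP for each cell.
5. Rank the stresses by mean F in treated cells minus mean F in untreated cells.
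6. Treat that number as a practical estimate, since it has not been validated and vacuolar pH affects GFP brightness. If the result is close or pH may differ, check for ER membranes inside vacuoles by electron microscopy.
7. Present your band ratios separately as reporter processing. More delivery with less cleavage under DTT would point to impaired degradation.

Do not substitute autophagosome counts, although counting those with membrane cargo is useful in fusion-defective fission yeast. In your species, DTT produces ER whorls that enter the vacuole directly, so you would miss them. Their uptake needs none of Atg1, Atg7, Atg8 or Atg16. An atg7Δ control should therefore lose starvation-induced turnover, while continued delivery under DTT is expected.

Whichever stress comes first, apply the conclusion only to the dose and times you tested.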